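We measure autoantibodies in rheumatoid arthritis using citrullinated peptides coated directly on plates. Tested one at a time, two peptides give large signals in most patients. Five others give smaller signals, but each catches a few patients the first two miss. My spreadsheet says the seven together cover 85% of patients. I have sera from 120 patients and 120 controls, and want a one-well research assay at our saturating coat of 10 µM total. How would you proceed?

I would begin with the two strong peptides at 5 µM each. Your spreadsheet assumes that every response survives sharing a well, whereas the shared signal usually falls short of the patient's best individual one. Spare antigen does not prevent this, probably because antibodies need two matching peptides close together to use both arms. Your five lesser peptides are most vulnerable, and each also dilutes the strong pair.

1. Reserve some patient and control sera for confirmation.
2. On the rest, run the pair beside all seven single peptides with unchanged detection reagents, subtracting each serum's uncoated-well signal. Include patients with faint or single-peptide responses.
3. Establish the pair's threshold from controls. Evidence on directly coated pairs conflicts: they can beat their members or do much worse, so check yours.
4. Try a third peptide, with each at 3.3 µM, and reset the threshold to the same specificity. Keep it only if more patients are gained than lost, then repeat.
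5. Use the reserved sera to compare the final coat with separate wells and your best single peptide.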